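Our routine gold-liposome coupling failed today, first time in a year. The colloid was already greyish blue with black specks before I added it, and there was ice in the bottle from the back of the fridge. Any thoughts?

The colloid almost certainly froze and aggregated. Growing ice crystals concentrate the particles and salts into small pockets of liquid, where the gold sticks together. That turns red colloid greyish blue, and the black specks are the largest clumps. Since it looked like that before you added it, there's no reason to suspect your liposomes or protocol.

Put that bottle in the nanoparticle waste. The aggregation is effectively irreversible, so sonication won't rescue it, and filtering will leave you with little gold at an unknown concentration. Start with fresh liposomes too if today's all went into the reaction.

Use a bottle that hasn't frozen, or make a new batch. Assuming these are the usual small spheres, it should be clear red, with a narrow peak near 520 nm and no raised shoulder beyond 600 nm. Compare it with an old spectrum or the supplier's certificate, then run one small coupling under your normal conditions. If that also fails, check whatever shared the cold shelf, since freezing can make liposomes fuse and leak. A DLS reading against their usual size is the quickest test.

Keep the replacement dark at 2 to 8 °C, towards the front of a middle shelf. Check whether someone has knocked the thermostat, and leave a min/max thermometer there overnight before trusting it with new stock.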